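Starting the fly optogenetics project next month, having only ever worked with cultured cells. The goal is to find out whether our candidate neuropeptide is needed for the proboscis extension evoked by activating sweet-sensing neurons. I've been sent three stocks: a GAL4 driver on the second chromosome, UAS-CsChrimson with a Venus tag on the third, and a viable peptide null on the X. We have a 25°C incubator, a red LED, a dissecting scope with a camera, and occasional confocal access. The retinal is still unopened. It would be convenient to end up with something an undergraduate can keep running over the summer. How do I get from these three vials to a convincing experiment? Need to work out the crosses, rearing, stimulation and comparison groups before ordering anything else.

Compare null and control sons carrying both transgenes.

1. Order second and third chromosome balancers and the null's background strain. Allow two months to build a stable GAL4; UAS-CsChrimson stock your undergraduate can maintain.
2. Cross its males to null virgins, making every son mutant, and to background virgins for controls.
3. Rear at 25°C. Feed adults 0.4 mM all-trans-retinal for three days in darkness, then starve for 24 hours with water and retinal.
4. Mount under dim blue light and film five one-second red pulses, a minute apart. Find an intensity where about 80% of controls extend.
5. Score about 30 flies per group blind, including no-retinal and single-transgene controls.

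Check sucrose responses and Venus expression in both genotypes, and confirm any deficit by rescue or a second allele.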